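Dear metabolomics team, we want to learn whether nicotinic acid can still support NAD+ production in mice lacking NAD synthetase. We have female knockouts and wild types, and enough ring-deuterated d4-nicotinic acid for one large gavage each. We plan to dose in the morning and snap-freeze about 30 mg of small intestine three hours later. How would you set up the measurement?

Thanks for asking before you dose. Your tracer marks one part of a molecule, and you are blocking the pathway known to preserve that part. A detector tied to one route can stay silent while another route delivers the same outcome. Immunologists meet this when a protein preparation passes a test for the endotoxin receptor yet still activates immune cells, probably through bacterial lipoproteins that the receptor doesn't sense.

Counting deuterated NAD+ would be your narrow test. It could miss essentially the whole knockout response and persuade you that the dose does nothing.

Nicotinic acid can drive synthesis without donating its ring. It becomes nicotinic acid riboside (NAR), whose base is exchanged, probably by BST1, for the animal's own nicotinamide. This gives unlabeled nicotinamide riboside (NR), which needs no synthetase to become NAD+.

Please send weighed tissue from vehicle and dosed animals of each genotype. We will report absolute NAD+ from M+0 to M+4, corrected for natural abundance. Judge the response by the total increase over vehicle. If unlabeled NAD+ accounts for it, and labeled NAR and unlabeled NR also rise, you have support for base exchange.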